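When a large muscle calcium channel is photolabeled, nicked with protease and solubilized, it sediments in the same sucrose gradient fractions as the intact channel. Yet most of one heavily labeled, membrane-spanning fragment, about an eighth of the subunit, stays higher in the gradient, well away from the peak. Analyzing only the peak undercounts that region's label, even though partly overlapping fragments remain there.

When mapping ligand binding this way, keep every fraction and the pellet, and look for label outside the peak. An unmoved peak does not prove that the complex is whole.

Detergent may weaken the fragment's contacts, but cleavage alone or dissociation during the long spin could also release it. Searching the whole gradient makes sense in each case.

Anyone planning to analyze only the peak needs one check. Reserve some labeled, solubilized digest, fractionate the rest, and run proportional loads of input, peak, pooled remaining fractions and pellet on one gel, beside matching samples labeled with excess competing ligand.

If a competable band is depleted from the peak, locate it in the individual fractions and identify it. N-terminal sequencing is workable. Position and competition cannot establish identity, because other proteins bind the ligand too. In muscle membranes, the calcium pump also carries ATP-competable label and sediments alongside the shed fragment.

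Quantify each fragment where it sediments. A workable measure is the label-to-stain ratio without competitor minus that ratio with competitor, which gives specific labeling per unit protein. For shares of total label, first try summing each fragment's competable signal over all fractions, keeping detection linear and correcting for the proportion loaded. Check the total against the label in undigested protein.

In an unfractionated digest of purified channel, expect similar cleavage and heavy labeling of the same fragment, with some other bands stronger or weaker. This is not a like-for-like comparison with digested membranes, because labeling in detergent, digestion conditions and detection method could each change the bands. Use your reserved input to judge losses.

This shedding is known for the 70-kDa C-terminal fragment of rabbit skeletal muscle RyR1, with membranes labeled by an ATP photoprobe, digested at a 1:1000 trypsin-to-protein ratio for 5 minutes, solubilized in 2% CHAPS and spun for 17 hours through 5–20% sucrose. The channel's other labeled fragments appear in the peak. Check before relying on the peak with other complexes, proteases or detergents. Peak-only analysis remains right when the peak holds essentially all of each target fragment's competable input signal, and unfractionated digests avoid this bias altogether.

By default, compare the whole gradient with its input, and map every labeled fragment of your target wherever it sediments.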